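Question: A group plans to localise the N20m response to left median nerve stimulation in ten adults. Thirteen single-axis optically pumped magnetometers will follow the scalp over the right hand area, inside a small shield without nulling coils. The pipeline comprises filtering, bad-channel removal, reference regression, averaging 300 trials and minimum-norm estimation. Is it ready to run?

Model answer: The pipeline leaves untouched a component in which signal and interference look alike. Keeping such a component seems cautious, but if interference dominates it, the measurement is worse for its presence. Here it is the field common to the whole cluster, which can remain large after regression. The group risks a poorly resolved response, placed too far back.

One step should be added on trial. First-order homogeneous field correction can halve sensor amplitudes and still give a clearer, more plausibly located response. Apply it after regression, apply the same projection to the lead field, and invert at rank ten if all channels are good. With and without it, divide the absolute difference between peak and baseline means by the baseline standard deviation. Adopt it if this ratio rises across participants and the maximum stays near the central sulcus.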